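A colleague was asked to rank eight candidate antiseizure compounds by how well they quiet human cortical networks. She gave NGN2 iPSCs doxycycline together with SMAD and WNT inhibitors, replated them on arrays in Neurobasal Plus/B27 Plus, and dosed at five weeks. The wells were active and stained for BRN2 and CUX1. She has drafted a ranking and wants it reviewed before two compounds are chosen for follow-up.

Repeat the ranking on neurons that are patterned before induction and kept out of Plus medium for their first week after replating. Early Plus drives a posterior program even in well-patterned cells, so these compounds may have been ranked on the wrong cell type. Activity offers no reassurance, and unpatterned NGN2 neurons also express BRN2 and CUX1. Her simultaneous inhibitors would have raised FOXG1 only slightly.

1. Pattern for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, using E6 on day one and N2B27 afterward. Do not substitute XAV939, which lets neural crest through. Confirm PAX6 and FOXG1 with little SOX10.
2. Wash, then induce with 2 µg/mL doxycycline for two days.
3. Replate in standard Neurobasal with B27 lacking vitamin A, which is the decisive change. Include the usual maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. On 48-well arrays, spot 30,000 cells with dilute Matrigel onto PEI-coated electrodes. Count this as day zero.
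4. On day two, exchange 70% with the same medium.
5. On day five, give 1 µg/mL mitomycin C for one hour, then replace everything with retinoid-free medium containing 100 nM RO4929097.
6. On day seven, move to Neurobasal Plus/B27 Plus, changing half every four to five days.
7. On day fourteen, look for FOXG1 and TBR1 in about four-fifths of cells, with low HOXA1 and PRPH.
8. Dose once baseline activity is stable. Without astrocytes, expect firing to peak by about day 40, and allow seven weeks for network bursts.

This approach rests on limited work from one laboratory, and it secures telencephalic identity better than cortical identity. Retinoids in the supplement are only the suspected cause. She should confirm the effect in her line by comparing markers in sister wells given Plus at once, after a week or never.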